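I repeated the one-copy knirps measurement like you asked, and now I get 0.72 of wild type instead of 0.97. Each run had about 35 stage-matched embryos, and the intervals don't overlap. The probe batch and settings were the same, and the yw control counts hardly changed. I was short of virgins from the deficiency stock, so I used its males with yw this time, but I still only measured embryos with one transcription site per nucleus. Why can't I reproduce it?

Most likely because reversing the cross changed the mothers. Your first embryos came from deficiency-stock mothers and these came from yw mothers, so both numbers could be right. Selecting one transcription site matches the knirps copy number, but not what was loaded into the egg. I'd consider these causes, in order:

1. There is a maternal effect, which can make partial compensation look complete even for a zygotic gene. The deficiency may remove a maternally supplied regulator, or the stock's balancer or background may alter knirps output or egg size. Only your second run had the same mothers as the yw controls, so 0.72 is currently the better controlled estimate. Normalizing to siblings cancels a maternal effect only if it scales one-copy and two-copy embryos equally.
2. Some two-copy embryos were scored as one-copy in the first run. Bursting or paired homologs can leave one visible site, pulling the average toward 1. Look for two clusters in the counts and rescore blind across many nuclei.
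3. Some first-run females weren't virgins. They could have produced deficiency-over-balancer embryos, which also show one site but express the balancer's knirps allele. Holding females for three or four days and checking that their vials have no larvae prevents this.

The quickest test is on your existing slides: measure the two-site siblings from each run at the same stage. If the first run's siblings are around 1.35 times yw and the second's are near 1, both crosses give about 0.72 and the discrepancy was the baseline. If both are near 1 and the scoring holds up, a maternal effect is still possible, since feedback could cap two-copy output while one-copy output rises. These siblings carry the balancer, so treat this as a first pass.

To settle it, outcross the deficiency to yw, take offspring without the balancer, and cross them to yw in both directions. Stain in parallel and measure about 35 embryos per genotype over three collections. If the difference disappears, the balancer, stock background or original scoring was probably responsible. If it persists, try an independent, smaller knirps deletion to test for a neighboring maternal gene. Report the two runs separately in the meantime, using the one with deficiency fathers as your main estimate.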